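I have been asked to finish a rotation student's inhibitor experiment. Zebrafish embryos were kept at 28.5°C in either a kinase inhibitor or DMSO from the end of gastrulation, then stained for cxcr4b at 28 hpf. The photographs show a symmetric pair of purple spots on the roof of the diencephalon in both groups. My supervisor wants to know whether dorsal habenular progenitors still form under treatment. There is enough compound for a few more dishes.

What are those spots? At 28 hpf they should mostly be pineal projection neurons, which also express cxcr4b. The habenulae would contribute a few left-sided cells or nothing. The drug could have abolished the progenitors without changing these pictures, so for now I can write only that epithalamic expression persists, probably in the pineal, and that progenitor formation is unresolved.

The essential change is to look later. I will repeat the treatment and fix batches at about 36 and 48 hpf. Those ages rest on little data, and the inhibitor may slow development, so I will match stages by morphology. Absence will count only if essentially all matched DMSO siblings show habenular signal.

The first batch gets fluorescent cxcr4b in situ, HuC/D antibody and DAPI. On dorsal confocal sections I will draw around the pineal, then score the left and right habenulae individually. Anatomy has to set the boundary, as both structures contain HuC/D-positive neurons.

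The second batch gets brn3a to reveal post-mitotic habenular neurons. I must avoid counting the tectum next door.

If expression is merely reduced, DAPI will help me tell a smaller territory from dimmer cells. I will also examine pax6a, neurog1 and neurod4 inside that territory, since their widespread expression could mask a local gap.

My internal controls are retinal cxcr4b, tectal brn3a and pineal HuC/D. If they persist while habenular signal disappears, failed staining or a general block to neurogenesis is unlikely. The drug could affect the pineal too, so I will check all three.

Losing both habenular markers would indicate an early progenitor defect, although separating failed specification from delay or death would take more stages and assays. Intact cxcr4b with low brn3a would point to a later step. Neither outcome covers the ventral habenula, which has its own progenitors.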